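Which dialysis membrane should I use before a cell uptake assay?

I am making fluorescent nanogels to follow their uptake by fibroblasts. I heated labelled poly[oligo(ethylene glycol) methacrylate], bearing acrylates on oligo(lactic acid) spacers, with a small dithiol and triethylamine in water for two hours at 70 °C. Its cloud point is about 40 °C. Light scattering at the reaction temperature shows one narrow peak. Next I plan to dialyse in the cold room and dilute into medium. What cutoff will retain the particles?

Your only size measurement was taken above the cloud point, where this polymer forms particles even without crosslinks. Cool an aliquot first. If scattering falls almost to background, you would be feeding your cells free chains, whichever membrane you chose.

That is a real risk with an all-water preparation, probably because the dithiol and amine remain outside the collapsing polymer. To remake it, dissolve the polymer at 0.5 mg/mL in tetrahydrofuran together with one dithiol per two acrylates and catalytic triethylamine. Without delay, add this dropwise to three volumes of deionized water at 70 °C, stirring briskly in a vented flask in the hood. Give it two hours at temperature, and keep salts out until crosslinking is finished.

This has only been demonstrated for one copolymer, so verify that yours swells cold and shrinks on rewarming. If it dissolves, recheck the acrylate content and vary the reagent loadings.

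Once it passes, a 10 kDa membrane will retain the nanogels while clearing solvent and small reagents. Measure size again in medium at 37 °C before interpreting uptake.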